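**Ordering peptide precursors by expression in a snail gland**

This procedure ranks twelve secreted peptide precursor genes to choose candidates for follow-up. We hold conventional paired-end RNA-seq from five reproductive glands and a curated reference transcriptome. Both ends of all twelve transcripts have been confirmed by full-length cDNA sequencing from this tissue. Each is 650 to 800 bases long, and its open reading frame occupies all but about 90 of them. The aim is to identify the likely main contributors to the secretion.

Whole-transcript TPM can mislead when a long 3′ untranslated region gathers far more reads than a small coding sequence. Such genes need ranking by coding coverage. These twelve verified transcripts are almost entirely coding and have no long untranslated region, so ordinary TPM is appropriate.

1. Check read quality and trim adapters, because poor libraries distort abundance estimates.
2. Run Salmon against the complete reference transcriptome, so that reads from other genes are not forced onto the candidates.
3. Take the reported TPM, which is each transcript's count divided by its effective length, scaled so that all transcripts total one million. This accounts for length and sequencing depth.
4. Sum isoforms for each gene and group any indistinguishable paralogues, since their separate estimates are unreliable.
5. Rank by mean TPM across the five glands and show the spread, so that small differences are not overinterpreted.
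6. Describe the result as precursor expression. Translation, cleavage and stability also shape the secretion, so claims about actual peptide amounts need a direct measurement such as mass spectrometry.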